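A single-cell analyst would naturally assume that a cell's highest gene signature score reveals its identity. But I read that standard scoring subtracts poorly matched control genes from abundant markers, giving each signature its own offset. Among related cell types, one label can win everywhere on that head start.

Likewise, bacterial material in the colon wall signals leakage in rhesus macaques, yet healthy African green monkeys can stain as strongly as some sick macaques, possibly because their immune cells retain it. In both cases, something besides the property of interest lifts the number.

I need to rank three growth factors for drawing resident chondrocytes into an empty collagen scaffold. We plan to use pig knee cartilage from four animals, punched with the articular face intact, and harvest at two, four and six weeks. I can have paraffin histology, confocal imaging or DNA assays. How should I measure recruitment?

The treatments act on the cells' source as well as their destination, and anything that increases supply can masquerade as attraction. My version of the offset, or the retained bacterial material, would be cells freed by surface breakdown. In bovine explants, colonizing cells appear to escape mainly from the eroding articular surface. A factor that protects the matrix could thus finish last, behind a crumbling control. Labs disagree, and in pig this is only a suspicion to test.

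Since erosion can change with treatment and time, no single baseline subtraction will do. I'll cut vertical sections through cartilage and scaffold together, including fresh explants. In each, I'll blindly grade the surface from 0 (smooth) to 3 (completely lost) and count scaffold cells, then plot both by factor and week. Extra cells with extra erosion will suggest release, while extra cells with no extra erosion will better support recruitment.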